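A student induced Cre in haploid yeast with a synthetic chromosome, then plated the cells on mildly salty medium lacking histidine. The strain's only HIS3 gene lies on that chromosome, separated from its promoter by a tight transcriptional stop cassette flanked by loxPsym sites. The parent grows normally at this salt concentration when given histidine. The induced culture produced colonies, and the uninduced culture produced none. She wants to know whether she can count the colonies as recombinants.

She can, as follows from what a cell must do to form a colony.

Suppose that a fraction r of the viable plated cells have recombined. Let a be their chance of forming a colony, and let b be the chance for an unrecombined cell from the same culture. The recombinant share of colonies is then

f = ra / [ra + (1 − r)b].

When stress tolerance is the only selection, b can be substantial, because unrearranged cells sometimes tolerate stress after induction. Recombination also kills or slows cells, which lowers r. An empty uninduced plate measures neither quantity in the induced culture, so such screens need simultaneous selection for a Cre reporter, followed by genotyping.

Here, however, growth requires histidine synthesis, which requires removal of the stop cassette. Tolerating salt does nothing for a cell whose HIS3 is silent. Thus b is essentially zero, and f is essentially one.

She should count the colonies as recombinants at that cassette and divide by the number of viable cells plated to obtain their frequency. The count makes no claim about other loci.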